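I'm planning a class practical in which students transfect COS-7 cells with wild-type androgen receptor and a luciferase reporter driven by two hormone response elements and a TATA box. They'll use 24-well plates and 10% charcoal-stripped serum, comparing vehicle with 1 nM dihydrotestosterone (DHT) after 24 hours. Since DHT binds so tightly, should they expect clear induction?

You are predicting a downstream response from binding strength, which can fail when the readout has a higher threshold of its own. A perfectly capable system then sits at background. With androgen reporters, that takes a promoter that needs more hormone than you supply. The natural PSA promoter can be one: in COS-7 cells it can be nearly silent at 1 nM despite strong induction at 10 nM.

Your construct, though, is the simple tandem-element kind, which responds well at 1 nM in these cells, with this serum and timing. Expect clear induction, perhaps around twentyfold, although it needn't be maximal. Dose responses aren't consistent between laboratories, so check the actual size against the vehicle wells you've already included. Run the practical at 1 nM as planned.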